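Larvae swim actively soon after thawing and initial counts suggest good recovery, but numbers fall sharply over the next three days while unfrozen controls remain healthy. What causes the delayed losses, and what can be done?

The likeliest cause is sublethal injury from freezing and thawing. Cilia keep beating even in larvae with badly damaged membranes, mitochondria or guts, so early swimming overstates survival. In order of likelihood, I would consider these causes:

1. Ice may have damaged the tissues. Suspect this if larvae exposed to cryoprotectant without freezing stay healthy. Warm faster, then compare cooling rates or, if vitrifying, reduce the volume carried.
2. The cryoprotectant may be causing toxic or osmotic injury, in which case those unfrozen, exposed larvae will die too. Shorten the exposure and remove it in three or four steps of a few minutes each. Early swelling suggests osmotic damage.
3. Bacteria feeding on casualties may be killing weakened survivors. Rinse well, stock at half your usual density or less, remove the dead and change the filtered water daily.
4. Feeding larvae may be unable to eat. Check for food in the gut, and offer small rations of easily captured cells.

To separate these in one run, compare untreated, cryoprotectant-only and frozen larvae from the same batch, with three dishes each. Also keep some thawed larvae singly in wells, where better survival implicates culture conditions.

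If losses persist, try another developmental stage and freeze extra to compensate. Judge each protocol by normally shaped, forward-swimming larvae at day three or later, as a fraction of all those frozen. If yours are vitrified coral larvae, also compare their volumes with same-age controls, since they can apparently break into normal-looking swimmers that inflate the count. If they are much smaller, treat that fraction as an upper bound on survival.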